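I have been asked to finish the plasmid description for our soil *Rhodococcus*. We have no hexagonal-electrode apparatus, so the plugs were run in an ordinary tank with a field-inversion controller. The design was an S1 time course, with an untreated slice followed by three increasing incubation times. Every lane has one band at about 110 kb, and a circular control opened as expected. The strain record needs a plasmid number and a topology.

Ordinarily I would read an unmoving band as one linear plasmid, but that ignores whatever stayed in the untreated well. A circle near 110 kb could sit there, then join the visible band once opened. Field inversion and extra time points won't separate linear molecules of equal length, and the control only tells me that S1 works. For now I'll write "at least one, possibly linear."

I need an assembly, with every unplaced contig examined for replication genes and candidate circles checked by outward PCR and junction sequencing. From that I'll design a probe for each replicon and check that none cross-hybridizes.

The deciding experiment is a blot of untreated and treated lanes, so I mustn't trim off the wells. If one probe marks the band throughout while another shifts from well to band, I have two plasmids.

Can I then call the first one linear? Not yet, because some circles band untreated. I'll cut it once, far from its supposed ends. One full-length product means a circle, and two shorter ones mean linear. I'll probe both sides of the cut to see both.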